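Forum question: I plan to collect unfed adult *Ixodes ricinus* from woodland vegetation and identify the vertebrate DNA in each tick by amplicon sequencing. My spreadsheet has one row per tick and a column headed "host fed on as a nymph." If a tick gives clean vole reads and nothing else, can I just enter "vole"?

Best answer: Your reads come from ticks that have fed twice, as larvae and as nymphs. In laboratory-reared, membrane-fed *I. ricinus*, quantitative PCR and reverse line blotting find larval-host DNA in some adults. If sequencing wild ticks does too, your vole could belong to either meal. Labs get differing results, so sequence adults raised on one known blood as larvae and another as nymphs, alongside controls never given the first. Unless many show the nymphal host and none the larval host, enter "vole: larval or nymphal meal, stage unresolved."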